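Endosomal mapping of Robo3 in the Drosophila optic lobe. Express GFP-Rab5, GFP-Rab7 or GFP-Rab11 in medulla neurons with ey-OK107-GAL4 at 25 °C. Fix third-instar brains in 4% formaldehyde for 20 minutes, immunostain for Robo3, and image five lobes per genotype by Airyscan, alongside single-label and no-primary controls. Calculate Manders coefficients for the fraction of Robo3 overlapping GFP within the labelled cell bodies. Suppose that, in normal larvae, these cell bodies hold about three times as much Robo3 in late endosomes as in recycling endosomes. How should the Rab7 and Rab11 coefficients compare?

Each coefficient reports the share of Robo3 signal lying in the marked compartment, so it should follow the underlying distribution. Could the overexpressed markers deform the lobe and distort that distribution? This would require a substantial trafficking block, which is mainly a concern with dominant-negative or constitutively active Rabs. Tagged wild-type Rabs are routine markers that fly neurons generally tolerate at 25 °C, and modest changes in endosome size are unlikely to erase a threefold difference. Crowding in these small cell bodies will add some chance overlap to both values, compressing the ratio somewhat. The Rab7 coefficient should be clearly higher than the Rab11 coefficient, by roughly two- to threefold.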